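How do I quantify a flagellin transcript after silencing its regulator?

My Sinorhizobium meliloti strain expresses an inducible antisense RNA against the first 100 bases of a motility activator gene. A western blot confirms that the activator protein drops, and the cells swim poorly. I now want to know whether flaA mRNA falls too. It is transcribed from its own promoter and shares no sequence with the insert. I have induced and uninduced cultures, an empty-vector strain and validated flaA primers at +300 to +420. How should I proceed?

The usual approach is a single amplicon within the gene, and its flaw in antisense experiments is that it can miss a loss confined to the binding site. When the measured message is the one being bound, its downstream portion may survive. You would then put one primer inside the targeted region and one outside, which also avoids amplifying the construct. Evidence for that effect is sparse and inconsistent, so compare both positions if you ever measure the activator's own RNA.

Here, flaA is a separate transcript with nothing for the antisense to pair with. Losing the activator should affect how often it is transcribed, and your western already establishes the knockdown. Your existing primers are appropriate.

1. Grow at least three independent cultures of each strain, with and without inducer. Harvest at matched densities, since motility genes vary with growth phase, and at a time when the activator is known to be depleted.
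2. Extract RNA, treat it with DNase and reverse-transcribe equal amounts with random primers. Include reactions without reverse transcriptase.
3. Run the flaA pair and a reference that is stable under induction. Confirm that the efficiencies are similar and close to 100%, and that the no-template and no-RT controls are clean.
4. Subtract the reference Ct from the flaA Ct in each sample. Subtract the uninduced difference from the induced difference to obtain ΔΔCt.
5. Report 2^(−ΔΔCt) as relative expression, doing the statistics on the Ct differences before converting them.
6. Repeat the calculation for the empty-vector strain, which should give a value near 1.

A decrease specific to the antisense strain supports the conclusion that flaA expression depends on the activator, directly or indirectly. An unchanged value can also be taken at face value for that sampling time, in which case you should look at other motility genes to explain the poor swimming.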